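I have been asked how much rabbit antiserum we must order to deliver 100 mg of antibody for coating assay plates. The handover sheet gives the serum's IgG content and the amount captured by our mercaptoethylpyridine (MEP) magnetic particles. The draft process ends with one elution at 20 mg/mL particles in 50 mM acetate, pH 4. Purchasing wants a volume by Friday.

My estimate hinges on release. At this particle concentration, such weak acetate may free less than a fifth, inflating the order roughly fourfold or more. Extra acidity probably won't rescue it, whereas 0.5 M acetate could free about three quarters, with lower purity.

Findings elsewhere are inconsistent, so I'll first elute loaded aliquots for ten minutes in 0.05–1 M acetate, holding pH 4 and 20 mg/mL, and assay IgG. I'll adopt the weakest adequate buffer. The volume to order is then 100 mg divided by (serum IgG concentration × fraction captured × fraction released).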